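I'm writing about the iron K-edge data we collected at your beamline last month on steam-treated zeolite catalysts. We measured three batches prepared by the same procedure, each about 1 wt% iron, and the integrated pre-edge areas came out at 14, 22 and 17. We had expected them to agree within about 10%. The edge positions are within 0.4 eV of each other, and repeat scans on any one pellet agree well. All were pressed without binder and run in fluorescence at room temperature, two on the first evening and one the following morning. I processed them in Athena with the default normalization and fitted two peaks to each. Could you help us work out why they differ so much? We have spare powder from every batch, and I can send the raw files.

I'd suspect the processing first, then differing hydration, and only then real batch differences.

Athena's defaults can normalize similar spectra differently, and pre-edge areas are very sensitive to the baseline. Reprocess all three identically, using roughly 150 to 30 eV below the edge and 50 to 300 eV above it. Overlay the pre-edges before fitting. If they match, the fit is responsible, so refit about 7108 to 7118 eV with a common baseline form and shared peak widths.

If they still differ, water is the likely cause. Iron in zeolites can bind moisture and become more nearly octahedral, weakening the pre-edge with little edge shift. Check whether the morning pellet gave 14 and has the strongest white line. Equilibrate all three powders overnight over saturated sodium chloride, then measure two sealed pellets of each together. Self-absorption should be small at 1 wt%, but match pellet masses and correct for detector dead time, since both effects inflate pre-edges.

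If duplicates agree and batches still differ, steaming probably left different fractions of tetrahedral framework iron. Diffuse reflectance UV-visible spectra of the spare powders offer a check without beamtime.

Please do send the raw files and Athena project, with the run order and how each pellet was stored.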